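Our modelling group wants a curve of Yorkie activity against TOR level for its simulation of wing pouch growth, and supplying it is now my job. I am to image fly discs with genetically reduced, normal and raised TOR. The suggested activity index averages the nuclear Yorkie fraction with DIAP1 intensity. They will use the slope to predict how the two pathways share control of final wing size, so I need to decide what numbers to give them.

That index would mislead them at both ends. At low TOR, Yorkie in the pouch becomes more nuclear while its targets fall, so the nuclear term would cancel a real loss of output. At abnormally high TOR, DIAP1 drops strongly with no detectable change in Yorkie reporters, so the protein term would suggest an inhibition that the reporters do not support. Swapping in phospho-S168 or bantam would bring the same problems back.

I will measure fj-lacZ and 2B2C-lacZ separately at each TOR level, with one driver and temperature, normalizing to driver-only pouches. Yorkie RNAi goes into the same batch, and a reporter earns a place in the curve only if that knockdown lowers it. I will image DIAP1 in the same discs but keep it as its own variable, with localization as another.

If the high end is flat, I will label it as no detectable change, because lacZ is long-lived and could mask a modest decline. The modellers will get a curve built from the validated reporters, and I am dropping the averaged index.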